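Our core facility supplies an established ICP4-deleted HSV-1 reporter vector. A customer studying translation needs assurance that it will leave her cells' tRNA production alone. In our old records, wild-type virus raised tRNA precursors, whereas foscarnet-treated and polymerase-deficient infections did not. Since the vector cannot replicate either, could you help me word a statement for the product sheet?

Test the vector before promising anything. Your polymerase blocks also depleted viral RNA, whereas ICP4-deficient viruses can transcribe abundantly and induce tRNA without replicating.

In her cells, compare mock, vector, wild type, and both blocks. Assay precursors by northern blot and RT-qPCR, and genomes by qPCR. Add spike-ins to matched RNA amounts ahead of ribosomal depletion, then divide viral counts by spike-in counts. Base the statement on the vector's measured effect at her dose. Low viral RNA alone guarantees nothing, because its link to induction is correlational, with no known cutoff.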